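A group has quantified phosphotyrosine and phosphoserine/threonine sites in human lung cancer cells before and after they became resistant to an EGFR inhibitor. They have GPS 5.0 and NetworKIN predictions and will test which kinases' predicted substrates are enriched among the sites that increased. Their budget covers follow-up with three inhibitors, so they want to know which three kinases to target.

**Question 1. Should the shortlist rest on the most stringent predictions?**

Not automatically. Enrichment can distinguish kinases only if their substrate sets differ. Tightening usually helps for NetworKIN and for GPS serine/threonine kinases. For GPS 5.0 tyrosine kinases, however, overlap rises as the false-positive rate goes from 15% to 4%, and it joins distant relatives. Three apparently independent drug targets could therefore reflect one group of sites.

**Question 2. How should the group set its cutoffs?**

Measuring overlap matters most. Obtain unfiltered scores on one reference proteome, keep known phosphosites, and handle each predictor and kinase class separately. Build sets at low, medium and high stringency. In GPS these are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. NetworKIN's labels are not equivalent.

For every kinase pair, calculate the Jaccard index, J, as intersection size divided by union size. Count kinases reaching about 0.5 with any partner. Independent sets covering fractions p and q of sites give J ≈ pq/(p + q − pq). Draw the overlapping pairs as a network and see whether clusters follow families.

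Next, count kinases per site at high stringency, group sites by how many databases list them, and compare adjacent groups with Kolmogorov-Smirnov tests. Counts that climb with listings suggest study bias.

Choose the least overlap with acceptable coverage, starting from low for GPS tyrosine kinases and high for the rest. Watch coverage in NetworKIN, whose strict cutoffs lose many phosphotyrosines.

**Question 3. What if the candidates still overlap?**

Where tightening raised overlap, remove the most connected sites and recalculate. A sharp drop points to a common core. Models may give their best scores to the same well-studied sites, although that explanation is unproven. Treat strongly overlapping kinases as one candidate group, and choose inhibitors that discriminate within it. Do not demand consensus between predictors, since they agree poorly. Even well-separated predictions can be wrong and need experimental confirmation.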